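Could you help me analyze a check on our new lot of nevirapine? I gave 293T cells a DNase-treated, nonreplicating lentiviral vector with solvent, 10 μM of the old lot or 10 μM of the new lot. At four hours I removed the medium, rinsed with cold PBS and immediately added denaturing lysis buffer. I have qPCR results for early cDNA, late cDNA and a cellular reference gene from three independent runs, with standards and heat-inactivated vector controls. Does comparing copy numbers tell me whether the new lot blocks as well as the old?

Yes, a standard endpoint comparison will answer that for this dose.

Taking nevirapine off cells becomes a complication when the cells stay in culture and you assume that synthesis resumes at once. After a long, high-dose exposure it may remain suppressed for hours, and you would need a recovery time course. Your cells were lysed straight after the rinse, so the DNA records only what was made during treatment. Here is how I would proceed.

1. Check the assays. The standards should be linear, efficiencies should be roughly 90% to 110%, and any no-template wells should be clean. Establish the lowest copy number you can quantify reliably.

2. Convert each result to copies and average the technical replicates. Divide vector copies by reference gene copies to correct for differences in cell number and extraction.

3. Subtract the normalized signal from the heat-inactivated control. This estimates contaminating DNA that survived DNase treatment, which matters most when the true signal is small.

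4. Within each run, calculate percent inhibition as 100 × (1 − treated/solvent). Use the same solvent value for both lots. If a sample is below the quantification limit, report its inhibition as a lower bound.

5. Analyze the two products separately, with late cDNA as the main readout. Short early products escape the block more readily, so weaker inhibition of them does not by itself indicate a bad lot.

6. Compare lots within runs. Where both are quantifiable, calculate the log ratio of their remaining signals and report its mean and confidence interval across the three runs. Judge that interval against the largest difference your work can tolerate.

If it falls within that margin, accept the new lot for use at 10 μM. Because this dose is nearly saturating, a claim of equal potency would also require a dilution series.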